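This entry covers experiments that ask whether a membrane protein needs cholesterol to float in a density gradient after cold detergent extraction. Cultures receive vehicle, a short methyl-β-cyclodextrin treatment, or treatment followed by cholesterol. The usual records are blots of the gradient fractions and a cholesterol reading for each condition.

1. Pellet detergent-free membranes from parallel cultures, so that you measure what the treatment left.
2. Quantify phosphatidylcholine, sphingolipids and cholesterol per milligram of protein in every condition. The first two can fall while bulk cholesterol holds steady.
3. Calculate each loss as 1 − treated/vehicle. Findings differ between laboratories, so check your own cells.
4. Credit cholesterol if it alone falls and add-back returns both it and flotation to baseline. Otherwise, describe a rescued shift as "cyclodextrin-sensitive and reversed by cholesterol loading", because added cholesterol might compensate for other missing lipids.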